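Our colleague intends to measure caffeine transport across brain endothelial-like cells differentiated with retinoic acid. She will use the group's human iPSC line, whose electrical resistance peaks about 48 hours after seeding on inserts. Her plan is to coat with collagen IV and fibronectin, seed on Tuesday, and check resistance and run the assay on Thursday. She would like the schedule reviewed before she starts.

The schedule is sound. A two-day assay is premature for brain endothelial-like cells made from mouse ESC-D3 embryonic stem cells with retinoic acid, which take about a week on inserts to reach their resistance plateau. Her cells, however, come from a human iPSC line that peaks near 48 hours, so Thursday falls when their barrier is at its best. Holding them for a week could miss that period. She should seed on Tuesday, confirm resistance on Thursday as she normally would, and measure caffeine transport that day.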